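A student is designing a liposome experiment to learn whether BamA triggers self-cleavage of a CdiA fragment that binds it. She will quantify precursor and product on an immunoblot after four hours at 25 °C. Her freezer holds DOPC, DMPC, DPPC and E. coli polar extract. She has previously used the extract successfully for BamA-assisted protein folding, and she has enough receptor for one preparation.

Question 1: Which lipid should she choose?

She should choose DMPC. Cleavage requires saturated C10–C14 phosphatidylcholine, with C14 best. Expect none in her other three stocks.

Question 2: Why is her folding experience misleading?

Folding uses BamA's catalytic action. CdiA apparently just docks there and inserts itself, so its lipid requirements differ.

Question 3: Will a thin bilayer hide receptor dependence?

No. She should run DMPC vesicles with and without BamA and compute product/(product + precursor). Background should be near one-tenth, while BamA should raise the fraction above two-thirds.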